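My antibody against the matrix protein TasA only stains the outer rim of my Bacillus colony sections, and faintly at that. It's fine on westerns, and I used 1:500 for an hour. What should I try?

My best bet is that the epitope is masked. Westerns present denatured TasA, whereas in the colony it is packed into fibres, surrounded by polysaccharide and probably crosslinked by fixative. Try antigen retrieval in 10 mM citrate, pH 6, at 95°C for 15 to 20 minutes. On separate sections, try 70% formic acid for 5 minutes, as used for amyloids, and rinse well. Use charged slides, because both treatments can lift sections.

Your incubation is probably also too dilute and short. Start with 1:100 overnight at 4°C in PBS with 2% BSA and 0.1% Triton X-100, with 1:50 and 1:250 alongside. Follow with a far-red secondary at 1:500 for two hours to minimise interference from autofluorescence.

Poor penetration comes next, particularly if the sections are thick or you stained before cutting. Stain 8 to 10 µm sections on the slide, and limit fixation of new colonies to an hour or two in 4% paraformaldehyde.

The rim could also be an edge artefact, or partly real, since matrix production varies across a colony. A tasA deletion colony is the best specificity control, and omitting the primary will reveal autofluorescence or secondary binding.

To sort this out in one run, stain adjacent sections with your current protocol, the overnight incubation alone, and overnight after each retrieval, treating the controls likewise. Interior signal that needs retrieval indicates masking, while improvement with incubation alone points to insufficient binding or penetration. A rim that persists in the mutant is nonspecific.

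If the centre stays blank, dissect inner and outer regions and compare them by western, keeping the insoluble matrix in the sample. If TasA is plentiful inside, move to an antibody raised against native protein or a TasA-mCherry fusion.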